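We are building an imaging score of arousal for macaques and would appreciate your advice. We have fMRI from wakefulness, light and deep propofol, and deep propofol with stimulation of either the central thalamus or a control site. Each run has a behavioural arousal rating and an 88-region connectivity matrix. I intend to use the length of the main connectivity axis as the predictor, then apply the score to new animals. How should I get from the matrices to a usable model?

Your model depends on whether that length, the principal gradient range, registers changes of state. With so few regions, the customary normalized angle kernel at 10% density can miss both shrinkage under anaesthesia and recovery during stimulation. You might then abandon a useful predictor. One possible reason is that only about nine connections per region survive, and the kernel flattens the remaining differences.

1. Register your main feature before examining the ratings. A sensible choice is diffusion map embedding with cosine similarity, 10% density and alpha 0.5.
2. Register the alternatives too, as this is where your effort counts most. Use normalized angle at 10%, 50% and 90% density, setting BrainSpace's sparsity to 0.9, 0.5 and 0.1. Denser cosine versions are worth adding, though the benefits may not accumulate. An alpha search is unlikely to help.
3. Inspect all affinity graphs for disconnected parts, especially with sparse cosine. Under λ/(1−λ) scaling, eigenvalues close to one create huge ranges that could dominate your regression. If this happens, move all runs to a higher density.
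4. Extract the first gradient's maximum minus minimum. Also save the second gradient's range and the dispersion, which is the summed squared distance of regions from their centroid across three gradients. These may catch additional changes.
5. Within each setting, check that range falls with propofol and rebounds with arousing stimulation, but not at the control site. Look for a consistent direction across settings, and report every standardized effect.
6. Fit a separate arousal model for each setting, holding out whole animals for validation. Never pool ranges across settings or choose a winner by p-value. Process new animals identically.
7. Consider eigenmode-based hierarchical integration as another predictor, since it may follow arousal considerably better than default range.

The case for cosine is preliminary and lacks a direct test between pipelines. Your control site and held-out animals will help show whether it holds for your data.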